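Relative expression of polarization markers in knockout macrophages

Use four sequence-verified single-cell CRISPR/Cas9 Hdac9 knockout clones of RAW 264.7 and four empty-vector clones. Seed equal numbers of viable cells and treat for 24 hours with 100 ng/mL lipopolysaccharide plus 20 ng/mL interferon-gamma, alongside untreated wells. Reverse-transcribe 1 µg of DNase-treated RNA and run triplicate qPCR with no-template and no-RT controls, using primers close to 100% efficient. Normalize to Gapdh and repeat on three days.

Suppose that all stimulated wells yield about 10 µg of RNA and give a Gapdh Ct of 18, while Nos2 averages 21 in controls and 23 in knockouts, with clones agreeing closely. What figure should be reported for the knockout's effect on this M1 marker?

The calculation compares Nos2 with Gapdh in each genotype, so it holds only if Gapdh represents the same amount of material in both. That deserves a check, because lipopolysaccharide and interferon-gamma push macrophages towards glycolysis and can change Gapdh expression. If the knockout altered that response, the error would not cancel. To explain the whole result, however, Gapdh would have to differ fourfold between genotypes. Here it gives a Ct of 18 in both from the same RNA input, and the similar RNA yields argue against a large difference in cell survival or RNA content. Any effect of stimulation on Gapdh is therefore shared and cancels between stimulated groups.

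A second possibility is that the clones differ for reasons unrelated to Hdac9, since RAW 264.7 subclones vary in responsiveness. Both groups went through single-cell cloning, though, and four clones of each agree closely. Chance variation is unlikely to produce such a clean two-cycle separation by genotype.

The ΔCt is 21 − 18 = 3 in controls and 23 − 18 = 5 in knockouts, giving a ΔΔCt of 2. With efficiencies near 100%, relative expression is 2 to the power of −2, or 0.25. The figure to report is that Nos2 mRNA in stimulated knockouts is about 0.25 times that in stimulated empty-vector controls, a fourfold or 75% reduction at 24 hours, with the confidence interval calculated from the clones' ΔCt values.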